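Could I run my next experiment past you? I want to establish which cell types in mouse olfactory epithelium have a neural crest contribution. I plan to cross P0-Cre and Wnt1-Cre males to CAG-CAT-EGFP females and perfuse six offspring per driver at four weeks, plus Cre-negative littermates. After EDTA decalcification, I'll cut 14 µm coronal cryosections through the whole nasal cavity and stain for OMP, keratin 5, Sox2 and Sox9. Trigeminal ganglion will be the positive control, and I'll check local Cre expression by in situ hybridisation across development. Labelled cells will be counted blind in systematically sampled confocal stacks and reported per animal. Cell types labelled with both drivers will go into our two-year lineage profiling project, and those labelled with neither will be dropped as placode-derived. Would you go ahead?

For a crest-derived cell to be counted here, several things must happen in turn. Its ancestor must express Cre and excise the CAT cassette. The cell must then keep transcribing the reporter as it becomes a basal cell, neuron, supporting cell or gland cell, and still contain visible EGFP after fixation and decalcification. I notice that only the excision is permanent. CAG-CAT-EGFP is a randomly integrated transgene, and CAG activity can weaken or shut off as cells differentiate or become quiescent, so a correctly recombined cell could be dark at four weeks. Labs have reported conflicting results on whether this reporter leaves olfactory cells unlabelled.

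Would the controls reveal that? The trigeminal ganglion shows that recombination and expression work in the ganglion, but says little about expression in each epithelial population. Cre-negative littermates reveal leakiness and autofluorescence. Two drivers help cover incomplete recombination, but they share one reporter, so silencing would give the same convincing negative with both. That matters because negative cell types will be dropped.

I also consider a placodal cell briefly switching on Cre and being mistaken for crest. Requiring both drivers and checking local Cre expression across development reasonably limits that risk. Introducing Cre through males avoids maternal carryover. EDTA is gentle on fixed EGFP, and perfusion should retain the soluble protein before sectioning. Patchy contributions should be caught by sampling the whole cavity. None of these persuades me to alter the design.

I would go ahead after adding one control. Cross the same reporter to a germline Cre deleter, and examine offspring that inherit the recombined allele at four weeks, using identical processing, markers and imaging. Every cell then carries the activated reporter, so any population that is dark or patchy cannot be excluded by your experiment and should remain unresolved. Where a population is uniformly bright in this control but unlabelled with both drivers, dropping it is reasonable. I cannot say that silencing will occur, but I am confident that the present controls would miss it, risking a false placodal assignment.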